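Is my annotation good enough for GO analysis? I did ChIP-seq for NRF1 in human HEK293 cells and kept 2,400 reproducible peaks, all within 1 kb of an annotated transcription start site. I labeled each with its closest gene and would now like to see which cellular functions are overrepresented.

Yes, go ahead. Closest-gene labels become a problem when many peaks are more than 5 kb from a start site, because enhancers can bypass nearby genes. In that case you would use enhancer-gene links where available and keep the closest gene for everything else. Your peaks all fall within 1 kb, so they would receive the same labels either way, and an enhancer map would add nothing. Keep your assignments, run a test that accounts for locus length, such as Poly-Enrich, and report terms at FDR < 0.05.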